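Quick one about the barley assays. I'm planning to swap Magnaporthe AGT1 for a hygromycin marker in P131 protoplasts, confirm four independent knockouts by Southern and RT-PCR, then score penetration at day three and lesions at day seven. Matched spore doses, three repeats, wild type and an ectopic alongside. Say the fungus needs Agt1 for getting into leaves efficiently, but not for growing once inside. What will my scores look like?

I start with what each score counts. Penetration is the fraction of appressoria that have breached the epidermis and formed invasive hyphae. A lesion needs both that entry and subsequent growth, so on intact leaves an entry defect carries through to lesion number, while expansion of each established lesion mostly reflects growth inside.

I do wonder whether protoplast transformation could produce a misleading defect through a stray mutation. But the same phenotype would have to arise by chance in four independent knockouts while sparing the ectopic, which is very unlikely. An effect of the cassette on a neighbouring gene would be shared by all four, but it would require that neighbour both to be substantially disturbed and to matter for penetration. With a clean replacement confirmed by Southern, I have no particular reason to expect that, and it doesn't change my prediction.

I also consider timing, since wild type usually enters at roughly one day and slow mutants could have partly caught up by day three. To erase the difference, though, nearly all the stalled appressoria would have to succeed eventually. They are living on finite spore reserves, so I would expect late entry to narrow the gap at most.

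So I expect all four knockouts to show a clearly lower penetration percentage at day three, with many appressoria sitting over uninvaded cells and normal-looking invasive hyphae wherever entry succeeded. At day seven they should give fewer lesions and less total diseased area. The lesions that do form should be typical spreading blast lesions, perhaps slightly smaller where entry was late. Wild type and the ectopic should score high and alike on both measures.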